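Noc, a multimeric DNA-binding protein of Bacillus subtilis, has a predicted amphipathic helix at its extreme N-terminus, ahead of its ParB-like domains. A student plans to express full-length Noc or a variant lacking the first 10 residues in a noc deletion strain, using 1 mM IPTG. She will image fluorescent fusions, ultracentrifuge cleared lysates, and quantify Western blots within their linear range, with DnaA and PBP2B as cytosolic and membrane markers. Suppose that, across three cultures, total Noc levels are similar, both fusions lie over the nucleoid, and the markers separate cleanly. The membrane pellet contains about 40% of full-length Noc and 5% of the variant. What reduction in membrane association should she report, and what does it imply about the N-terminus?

A pellet collects anything large enough to sediment, so I would first ask whether Noc comes down on chromosome fragments or as large assemblies instead of on membranes. That would have to account for much of a 35 percentage point gap. However, DnaA also binds DNA and stays soluble, and the variant still associates with the nucleoid yet barely pellets. General DNA carry-over is therefore unlikely to explain it. Aggregation specific to full-length Noc remains possible, and flotation would test it, but nothing in the imaging points that way.

The deletion might also damage the protein generally. Yet it lies ahead of the ParB-like domains, and the variant accumulates normally and still reaches the nucleoid. Misfolding severe enough to remove most membrane association would probably disturb one of those properties. A subtler assembly defect isn't excluded, but loss of the predicted amphipathic helix is the simpler explanation.

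She should report a fall from about 40% to 5% of Noc in the membrane fraction, which is an eightfold reduction, or roughly 88%, under these expression and lysis conditions. The first ten residues are needed for most of Noc's membrane association but are dispensable for nucleoid localisation, as expected if they form a membrane anchor. Showing that the helix binds lipid directly, or is sufficient by itself, would take a separate experiment.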